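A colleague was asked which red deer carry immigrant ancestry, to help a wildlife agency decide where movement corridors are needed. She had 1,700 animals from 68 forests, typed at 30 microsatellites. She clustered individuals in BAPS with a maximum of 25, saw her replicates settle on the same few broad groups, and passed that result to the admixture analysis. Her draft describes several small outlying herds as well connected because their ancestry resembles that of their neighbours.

The connectivity claim needs another check, because admixture estimates depend on the source clusters supplied. An outlying herd wrongly merged with its neighbours will appear to share their ancestry. With 1,700 deer, a maximum of 25 gives a coarse initial partition, from which replicates can all miss the same mildly differentiated herds.

She should cluster the forests as groups and compare the best log marginal likelihood with her existing one, holding animals, loci and model constant. The forest solution is a valid partition of deer, so if it wins, her ancestry estimates rest on a demonstrably inferior clustering.

Next she should rerun individuals, with replicates, at maxima such as 100, 300, 500 and 800, until the score is at least the forest score and improves no further. No particular maximum is established as sufficient. Starting from the forest partition is also worthwhile if her version offers it.

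After comparing memberships and checking for family groups, she should recompute admixture from the best partition and revisit the corridor advice.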